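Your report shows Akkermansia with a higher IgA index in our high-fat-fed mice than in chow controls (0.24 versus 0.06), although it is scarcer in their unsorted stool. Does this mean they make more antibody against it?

Not necessarily. It suggests Akkermansia is more enriched in the IgA-positive fraction relative to the negative one in those mice. That is compatible with more antibody, but the index does not measure production. I'd consider three explanations:

1. There may be more IgA per cell, because a similar amount is shared among fewer Akkermansia.
2. The background may have changed. The index uses relative abundances, so reduced coating of other bacteria raises Akkermansia's score. Low counts also make it unstable, especially with zeros in the negative fraction.
3. The mice may really make more specific IgA, or IgA that binds better.

Start with the raw counts for each mouse, and check that the difference holds across cages and without animals that have only a handful of Akkermansia reads. Unequal sequencing depth between a mouse's two fractions may shift the index even after rarefying, so we should also check that the diet effect survives adding log2(positive reads/negative reads), from the raw totals, as a covariate. If you recorded the percentage of IgA-positive bacteria, we can calculate the probability ratio, which helps correct for the background.

To test antibody directly, incubate a fixed number of cultured Akkermansia with serial dilutions of filtered faecal supernatant, stain for IgA and read by flow cytometry, including a no-supernatant control. Compare titres both per gram of stool and per unit of total IgA. Small-intestinal washes are a useful cross-check, since abundant Akkermansia can soak up free antibody in stool. For now, I'd report "greater relative IgA enrichment of Akkermansia".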